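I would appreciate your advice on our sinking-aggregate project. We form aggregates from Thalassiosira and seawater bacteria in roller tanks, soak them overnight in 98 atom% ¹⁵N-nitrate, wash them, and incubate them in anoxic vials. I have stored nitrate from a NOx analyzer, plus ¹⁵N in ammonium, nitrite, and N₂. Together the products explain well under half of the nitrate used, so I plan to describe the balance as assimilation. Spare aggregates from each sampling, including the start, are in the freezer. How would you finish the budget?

Calling the balance assimilation could credit biomass with nitrogen that really became unlabeled ammonium, nitrite, and N₂. The diatoms probably held ordinary nitrate before the soak, and washing clears only what is outside them. Your analyzer sees the whole store decline, while your product measurements follow just its ¹⁵N. Yields can come out two or three times too low, so the essential task is to find out how well the store was labeled.

1. Retrieve at least three washed, time-zero replicates per batch. Freeze and thaw them repeatedly to release the nitrate, and deduct the contribution of water clinging to the aggregates.

2. Split each extract and measure total nitrate in one portion. In the other, remove existing nitrite, reduce the nitrate to nitrite with cadmium, turn that into N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

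3. Compute f = ¹⁵N-nitrate / total nitrate for every batch. Evidence on typical values is thin, so a borrowed figure will not do.

4. Work out each yield as the product's rise in excess ¹⁵N / (f × fall in total stored nitrate), including the uncertainty in f. For N₂, use excess ²⁹N₂ plus twice excess ³⁰N₂. If f were 0.4, an apparent recovery of 38% would really be 95%.

5. Test the assumptions. Products should build up while the store runs down, and their corrected sum should not significantly exceed 100%. Because f must stay constant, either establish that no external nitrate was taken up or measure f in your later frozen samples too.

6. Total the three corrected yields, and only then consider assimilation or leakage for what is left. With bacteria present, additional sinks may well be real, but each needs direct measurement.

Should the starting samples prove unusable, give the yields based on 98 atom% as minimum values, tabulate the budget over a plausible range of f, and name unlabeled product as the first explanation to consider for the shortfall.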